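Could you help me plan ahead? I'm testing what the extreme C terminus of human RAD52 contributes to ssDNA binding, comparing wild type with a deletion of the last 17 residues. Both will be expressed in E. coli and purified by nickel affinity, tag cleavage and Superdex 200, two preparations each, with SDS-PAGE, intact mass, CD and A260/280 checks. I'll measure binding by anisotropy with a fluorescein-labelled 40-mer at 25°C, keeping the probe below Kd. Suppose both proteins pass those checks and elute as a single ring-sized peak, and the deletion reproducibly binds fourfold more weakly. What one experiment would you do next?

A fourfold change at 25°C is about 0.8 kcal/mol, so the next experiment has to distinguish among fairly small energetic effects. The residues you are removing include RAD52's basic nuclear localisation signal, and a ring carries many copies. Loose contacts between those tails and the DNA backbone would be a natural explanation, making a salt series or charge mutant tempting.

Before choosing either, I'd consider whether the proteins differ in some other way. Gels and intact mass describe the chain, CD its secondary structure, and Superdex 200 the rough size of the particle. None shows that the subunits are arranged alike, yet ssDNA binds along a groove that they form together. Could the deletion have changed the kind of ring you purified?

I can deduce only that your checks leave this open. The specifics are experimental findings with only modest support so far, and labs' results are mixed for unknown reasons. Some preparations hold only closed rings, while others also contain open rings that bind about ten times more tightly. Removing the extreme C terminus can raise the closed share, so your mutant risks looking fourfold weaker even if each form binds normally.

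My next experiment would therefore be to resolve the ring forms in all four preparations by high-resolution cation exchange. Assign the peaks with electron microscopy class averages, since losing basic residues will itself move the elution. You can then compare like with like, preferably open rings. A gap that vanishes points to the tail controlling ring opening, whereas one that remains makes direct DNA contact worth testing.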